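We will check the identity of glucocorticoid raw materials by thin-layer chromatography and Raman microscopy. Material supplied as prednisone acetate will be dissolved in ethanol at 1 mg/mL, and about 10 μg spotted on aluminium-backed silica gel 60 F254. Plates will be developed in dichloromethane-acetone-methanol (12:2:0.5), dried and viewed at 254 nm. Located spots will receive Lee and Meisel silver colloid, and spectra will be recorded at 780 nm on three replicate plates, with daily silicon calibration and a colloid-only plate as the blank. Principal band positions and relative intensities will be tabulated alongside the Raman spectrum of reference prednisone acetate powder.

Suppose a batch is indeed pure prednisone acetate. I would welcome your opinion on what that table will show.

I first ask whether the two columns of the table measure the same thing. The powder gives ordinary Raman scattering from crystalline prednisone acetate, dominated by the conjugated ring carbonyl and double-bond stretches at roughly 1660 and 1600 cm⁻¹. The treated spot mainly reports whatever lies against the silver, with each vibration weighted by its orientation and distance from the surface.

That difference could be tolerable if the drug adsorbed well and kept its pattern. But prednisone acetate is neutral, poorly soluble in water and lacks a thiol or basic nitrogen to anchor it. It must leave the silica and compete with the citrate coating of Lee and Meisel particles, so I expect weak, uneven enhancement. Molecules that do bind will probably use their carbonyl oxygens, perturbing the very groups that supply the best diagnostic bands. Reordering a few intensities is enough to spoil this comparison, and changes that large are usual in surface enhancement.

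I also wonder about background. Citrate bands, including those near 1400 and 930 to 1030 cm⁻¹, could rival a weak drug signal. The colloid blank will expose them, but subtracting it cannot restore the powder fingerprint. Silicon calibration and agreement among plates cannot do so either.

I therefore expect a poor match even for a pure batch. Some bands may lie near the powder positions, but others will be shifted, broadened or missing, with different relative intensities and possibly little drug signal above the blank. I would not reject material on that basis. I would run authentic prednisone acetate on the same plate with the same colloid and compare both migration and spectra. For a raw material, it is simpler still to compare the supplied powder directly with the reference powder, without silver.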